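# Timing LIF to rescue implantation in uterine Sav1 knockout mice

## Why does LIF fail on day 4?

In gland-deficient Sav1(f/f) Pgr-Cre mice on a C57BL6/129 background, leukemia inhibitory factor (LIF) fails to rescue implantation on the usual day 4 but restores attachment when given on day 5. The plug marks day 1.

On day 4, the uterus responds weakly to progesterone and is not yet receptive. It approaches receptivity about a day late, when low IHH and high Ltf normalize. Day 4 LIF also fails to restore on-time implantation when combined with estradiol, or with extra progesterone on days 1–4.

## How do I restore attachment?

Inject 50 µg recombinant mouse LIF (the dose for a GST-tagged E. coli preparation) intraperitoneally at 09:00 on day 5. On day 6, reveal attachment sites with 100 µL of 1% Chicago Blue in saline intravenously. Include vehicle-treated mutants, because some implant unaided.

## Will decidualization be normal?

No. Site numbers can look normal while Bmp2 and Wnt4 are reduced and vessels enter the normally avascular primary decidual zone. Score decidualization separately, matching time since attachment, such as day 7 mutants against day 6 controls.

Induced diapause is a workable way to bring site numbers and decidual markers to the level of identically treated controls, though it has not been compared directly with day 5 LIF. Dissolve steroids in sesame oil.

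1. Remove both ovaries on the morning of day 4.
2. Give 2 mg progesterone subcutaneously daily from day 5 through the day before collection.
3. On day 9, give 25 ng estradiol-17β subcutaneously and 50 µg LIF intraperitoneally.
4. Score attachment on day 10 and decidualization on days 11 and 13.

Longer progesterone priming may explain the recovery, but this has not been shown. The glands remain deficient, and rescue to term is not established.

## Which day should I use for another mutant?

Day 4 LIF works in other gland-defective mice, and the shift is not established in other progesterone-resistant mutants or backgrounds. Weak progesterone signaling may set the lag, but so might another developmental effect of Sav1 loss, in which case progesterone resistance would not predict it elsewhere.

Compare day 4 LIF, day 5 LIF and vehicle, scoring on day 6 and flushing horns without sites. If vehicle-treated mutants attach well, LIF is unnecessary for attachment. Otherwise, keep day 4 if it works, or choose day 5 if it beats both. If neither works and blastocysts are present, confirm LIF activity and consider diapause.

If you cannot run this comparison, start with day 4, but try day 5 first if IHH and Ltf normalize a day late.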